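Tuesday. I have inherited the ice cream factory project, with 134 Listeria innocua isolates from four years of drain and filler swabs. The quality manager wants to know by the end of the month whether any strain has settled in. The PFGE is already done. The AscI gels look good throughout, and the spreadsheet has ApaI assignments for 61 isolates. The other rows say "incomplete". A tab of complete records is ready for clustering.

A quick answer from that tab could describe a varied, short-lived population while omitting the factory's oldest resident. ApaI can fail for whole L. innocua clones, so those 73 rows might be just one or two strains.

I will therefore start with all 134 and group identical AscI patterns, using Dice, UPGMA and 1.5% tolerance. I cannot assume the failures follow strains here, so I will tally them by type and by run.

"Incomplete" also needs splitting into untested and failed. Failures get one more attempt from a fresh plug, beside a known ApaI cutter, since the XbaI ladder tells me nothing about that enzyme. If the control cuts, AscI cuts the plug and ApaI still does not, the pulsotype becomes its AscI pattern plus "ApaI non-typeable". Methylation might explain it, but that is untested.

I am fixing persistence now as recurrence over six months or more. I will mark single-enzyme calls, sequence early and late representatives, and mention possible reintroduction. Before reporting, I must explain any type that persists by AscI alone but is missing from my final list.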